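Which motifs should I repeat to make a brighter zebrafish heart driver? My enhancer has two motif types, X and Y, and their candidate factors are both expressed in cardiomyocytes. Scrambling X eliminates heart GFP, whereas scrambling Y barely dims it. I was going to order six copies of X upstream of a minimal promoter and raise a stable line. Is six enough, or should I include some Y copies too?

Before ordering, scramble X and Y together in the original enhancer. X may merely block a repressor bound at Y, which would explain both observations. Six copies could then drive nothing.

Compare the double with the intact enhancer and both singles, normalized to a shared reference. If heart GFP returns, X counters repression and other sequences supply activation. Keep those sequences, omit Y, and test whether X adds anything. If it stays dark, X remains a plausible activator, and the array is worth a transient test before you raise fish.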